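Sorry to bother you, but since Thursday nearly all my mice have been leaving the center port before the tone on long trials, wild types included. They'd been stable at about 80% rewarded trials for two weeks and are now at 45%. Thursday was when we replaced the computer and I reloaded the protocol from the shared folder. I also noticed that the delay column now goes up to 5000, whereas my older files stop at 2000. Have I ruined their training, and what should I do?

You almost certainly haven't ruined their training. The shared folder probably held a different protocol version or default settings, so mice trained to wait up to 2 seconds are now being asked for 5, assuming those values are milliseconds.

- To confirm, compare the new trials with delays of 2000 or less against your old data. Performance near 80% means the longer delays explain the drop, though it may be a little lower after several frustrating sessions.
- Before the next session, restore the protocol from the old computer or the settings saved in an older data file. Compare everything, including delay distribution, reward size and timeout, then do a run without a mouse.
- Run the original task until they're near 80% for three consecutive sessions. I'd expect that within about a week.
- If they aren't improving after three sessions, check tone output and reward volume, since calibrations can get lost with a new computer. If those are fine, cap the delay at 1000 and build back up.

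Check their weights today and top up their water or food as needed, because they may have been earning much less. Keep the affected sessions, but flag them and leave them out of the baseline. Noticing that column was a good catch, and saving a dated, read-only copy of the correct protocol should prevent a repeat.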